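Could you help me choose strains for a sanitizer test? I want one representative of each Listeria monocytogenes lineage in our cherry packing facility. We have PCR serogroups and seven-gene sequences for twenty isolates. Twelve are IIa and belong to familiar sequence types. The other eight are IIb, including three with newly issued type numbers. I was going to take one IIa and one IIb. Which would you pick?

Hold off choosing, because you may have three lineages. IIb usually indicates lineage I, but its marker, ORF2819, also occurs in lineage III, which can be plentiful in fruit facilities.

Check whether each new type matches a member of an established clonal complex at six loci. If so, it normally shares that lineage. Otherwise, align its concatenated sequences with references from lineages I through IV and make a neighbor-joining tree. Trust clear clustering over the serogroup, and sequence the genome of anything ambiguous. Then pick one strain per confirmed lineage.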